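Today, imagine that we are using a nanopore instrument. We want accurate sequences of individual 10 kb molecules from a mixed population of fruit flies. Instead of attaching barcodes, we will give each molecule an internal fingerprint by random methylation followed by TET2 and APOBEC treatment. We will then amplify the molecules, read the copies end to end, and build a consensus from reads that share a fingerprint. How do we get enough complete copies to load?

You put 5-methyl-dCTP into two separate PCRs, and the second is the one people are likely to miss.

In the first, you copy the target with that nucleotide and dCTP, one to one. Around 40–60% of the cytosines end up methylated, in different places on each molecule. Save some of this material unconverted, because sequencing it lets you put the original bases back. Next, TET2 protects the methylated cytosines, and you let APOBEC deaminate every other one.

Now you have your fingerprints, and you reach for ordinary dNTPs. But a 10 kb template converted this way amplifies badly with them, or fails outright, and you will be tempted to say the treatment wrecked the DNA. With 5-methyl-dCTP in the reaction, it amplifies efficiently. So add it again. It pairs with G, which leaves the fingerprint intact. You also need nested primers whose sites mostly withstand conversion on one strand, and a long-range enzyme that copies through uracil and takes the modified nucleotide.

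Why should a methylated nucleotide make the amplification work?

Nobody knows. The pairing explains why the pattern survives, but it doesn't explain the yield. We don't even know whether a better-tuned ordinary PCR could do as well. What we have is a passing observation on one human region, and we are working with flies.

So take one converted sample and divide it between two tubes, only one of which gets the additive. Start at one to one if you like, but the best proportion for this PCR hasn't been worked out. Give both tubes the same total cytosine nucleotide, magnesium and cycling, and look for full-length bands on a gel. Two empty lanes send you back to the template, primers and polymerase.

Remember that a nanopore senses methylation, and this product carries artificial methylation, so check your basecalling on a known sequence. The effect on copying fidelity is open as well. Then choose your mix: retain the additive if it gives you more complete copies, and leave it out if the plain tube does just as well.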